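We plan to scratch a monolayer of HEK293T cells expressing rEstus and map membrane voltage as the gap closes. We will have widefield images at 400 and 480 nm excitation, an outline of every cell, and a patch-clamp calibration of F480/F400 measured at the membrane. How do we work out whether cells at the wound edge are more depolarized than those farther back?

A filled outline collects membrane light, M, and light from internal spots, S. After background subtraction,

R = (M480 + S480)/(M400 + S400).

In these cells, the spots are bright at 400 nm but dim or absent at 480 nm. Neglecting S480 gives

R ≈ Rmembrane/(1 + S400/M400).

The ratio drops, which your calibration reads as depolarization. Recovering Rmembrane requires pixels where S is negligible. So inspect both channels, trace each cell's rim, and skip stretches touching spots. Divide background-subtracted F480 by background-subtracted F400 on identical pixels, treat calibration cells likewise, and map those voltages against distance from the wound.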